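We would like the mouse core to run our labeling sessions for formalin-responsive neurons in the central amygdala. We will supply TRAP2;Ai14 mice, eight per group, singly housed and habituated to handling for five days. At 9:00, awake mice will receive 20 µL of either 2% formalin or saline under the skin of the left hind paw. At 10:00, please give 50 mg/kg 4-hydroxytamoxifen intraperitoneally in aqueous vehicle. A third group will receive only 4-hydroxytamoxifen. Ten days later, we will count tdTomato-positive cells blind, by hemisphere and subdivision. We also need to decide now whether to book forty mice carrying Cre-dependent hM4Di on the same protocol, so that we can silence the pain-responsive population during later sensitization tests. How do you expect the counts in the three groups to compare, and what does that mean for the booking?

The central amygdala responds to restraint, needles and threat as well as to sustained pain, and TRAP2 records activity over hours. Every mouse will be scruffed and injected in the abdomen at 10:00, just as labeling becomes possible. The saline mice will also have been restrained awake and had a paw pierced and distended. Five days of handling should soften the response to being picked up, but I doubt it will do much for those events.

The abdominal injection is unavoidable and common to every group, but could we keep the paw injection out of the labeling window? A saline injection is a brief event, while formalin leaves inflammation that continues for hours. At one hour we make little use of that difference, because CreER induced by the restraint and needle should still be plentiful. After several hours, much of it should have cleared, while neurons driven by the inflamed paw may still be making more.

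On the present schedule, I therefore expect saline to sit well above 4-hydroxytamoxifen alone, with formalin probably highest but poorly separated from saline. Silencing that population would risk silencing many cells that merely responded to the procedure.

I would hold the booking and pilot a dose at about 14:00 alongside the 10:00 dose, using all three reporter groups. Later labeling may miss cells active only during acute pain, which is an acceptable cost for studying sensitization. Book the forty on the later schedule if saline falls close to baseline while formalin remains clearly higher.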